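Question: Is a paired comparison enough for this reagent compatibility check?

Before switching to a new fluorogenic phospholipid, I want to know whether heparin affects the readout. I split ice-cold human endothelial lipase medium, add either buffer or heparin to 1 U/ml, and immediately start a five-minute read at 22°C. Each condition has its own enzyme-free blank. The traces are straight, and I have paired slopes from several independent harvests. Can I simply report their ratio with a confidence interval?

Best answer: Your samples go straight from ice into a short read at 22°C, and that makes the simple analysis appropriate.

The situation to watch for is soluble endothelial lipase sitting with heparin at 37°C. There, 1 U/ml can hasten the enzyme's decay enough to resemble substantial inhibition within half an hour, and heparin samples need their own baseline at each incubation time. You have no warm incubation in which that gap could develop. Spontaneous loss is much slower at your temperatures, and straight traces are consistent with steady activity throughout the read.

Subtract the appropriate blank slope from each sample, then divide the heparin value by the buffer value for each harvest. Take the logarithms of those ratios, calculate their mean and its t-based confidence interval, and convert back to the ratio scale. If the interval lies within the tolerance you set around 1, the substrate is compatible with that dose under these conditions. A clear departure suggests a direct effect on the assay. You do not need decay curves to answer this question.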